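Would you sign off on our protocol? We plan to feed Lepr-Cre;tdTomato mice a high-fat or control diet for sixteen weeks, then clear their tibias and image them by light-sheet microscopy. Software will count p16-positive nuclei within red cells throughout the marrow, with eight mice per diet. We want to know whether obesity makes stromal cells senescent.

My hesitation is that one long-lived label defines your cell type across months of possible change. Whenever a label can be passed on, some of its bearers may be quite different from the original ones. Immunologists meet this when natural killer cells take a surface marker from T cells they touch, and are then misclassified as T cells.

Your stromal cells pass tdTomato to their adipocyte descendants, and a high-fat diet tends to expand marrow fat. The software would call those descendants stroma, especially where a flattened nucleus sits in a thin red rim. After repeated marrow injury, p16 in this lineage is mainly adipocytic. I can't say that diet does the same, but if so, you would overstate stromal senescence.

Please reserve the opposite tibia for sections stained for p16, perilipin and LepR, and assign nuclei with confocal z-stacks. Sorting for qPCR won't do, as most mature adipocytes are lost. For each mouse, count total and positive adipocytes, and do likewise for perilipin-negative, LepR-positive stroma. Unless the positive rate rises within stroma, describe any light-sheet increase only as more p16 in Lepr-lineage cells.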